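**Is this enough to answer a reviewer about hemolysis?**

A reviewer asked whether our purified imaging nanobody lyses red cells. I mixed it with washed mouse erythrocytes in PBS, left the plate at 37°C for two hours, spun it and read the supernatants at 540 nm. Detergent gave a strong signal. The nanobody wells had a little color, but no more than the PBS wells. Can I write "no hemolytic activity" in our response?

**Best answer:** Washed erythrocytes can lyse in plain PBS, and dissolved protein can protect them. Your nanobody could therefore lower the background while adding damage of its own, so matching PBS doesn't establish inactivity.

Rerun the plate with BSA in the same buffer as your zero. Include both molar and mass matches, since nanobodies are much smaller. From the absorbances, calculate percent lysis as 100 × (nanobody − BSA) / (detergent − BSA). Show PBS separately. There's no established typical gap between PBS and BSA, so see what yours is.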